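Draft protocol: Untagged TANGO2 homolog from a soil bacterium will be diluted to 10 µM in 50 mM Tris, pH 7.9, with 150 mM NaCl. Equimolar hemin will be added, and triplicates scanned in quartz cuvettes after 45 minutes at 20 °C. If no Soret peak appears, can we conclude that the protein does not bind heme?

Comments: The verdict rests on one observation, at a time never tested on this material. Until a slow process gets far enough to be seen, it gives the same reading as one that will never happen. Impatiens buds, for instance, seem resistant to gene transfer after the customary three days with Agrobacterium, yet accept genes after six, for unknown reasons.

Your 45 minutes could likewise discard a real binder, in all three replicates. A bacterial TANGO2 protein can need more than four hours to give a peak with ferric hemin. Reductant hastens and enlarges the peak, possibly because ferrous heme is preferred. A blank would therefore leave slow or reductant-dependent binding untested. Please revise as follows.

1. Prepare the mixture with and without 5 mM fresh DTT.
2. Age protein-only and hemin-only controls alongside each, and subtract their spectra.
3. Incubate in darkness, scanning immediately, at 30 minutes and hourly for six hours.
4. Look for growth near 412 nm before titrating or reporting a negative.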